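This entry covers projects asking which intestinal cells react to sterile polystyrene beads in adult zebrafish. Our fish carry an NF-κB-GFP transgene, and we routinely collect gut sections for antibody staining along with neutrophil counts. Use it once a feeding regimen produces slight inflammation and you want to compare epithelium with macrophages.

1. Sort epithelial cells and macrophages, and measure targets such as nfkbiaa, cxcl8a and il1b by qPCR. Mild irritation may leave all cells without added GFP staining, even when a strong control works.
2. Process at least four independent preparations alongside unexposed fish, because dissociation itself can induce these genes.
3. Calculate 2^(−ΔΔCt) within each cell type using stable reference genes, since high baseline expression is not a response.
4. Accept consistent increases in several targets without requiring GFP. This precaution comes from mouse lung, so compare both readouts in your fish.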